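Dear student,

A thin coat of the polymer PEG-PEI can rob fluorescein-labelled porous silica of most of its glow, possibly by making the dye's surroundings acidic. Anyone estimating particle numbers from brightness will then undercount the coated ones, however carefully the instrument is read.

Something comparable happens with importazole, a drug that keeps proteins out of the nucleus. It can also reduce a cell's whole supply of the tagged protein being tracked, perhaps by hampering plasmid expression, so the nuclear loss overstates the blockage. Each treatment diminishes the label by which it is judged.

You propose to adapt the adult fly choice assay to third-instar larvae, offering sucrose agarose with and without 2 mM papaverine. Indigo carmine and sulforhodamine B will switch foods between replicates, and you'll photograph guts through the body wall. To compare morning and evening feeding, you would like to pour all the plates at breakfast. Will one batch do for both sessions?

Your schedule leaves treatment and label together for longer in one group than in the other. If a label weakens in that company, its age can pose as a biological difference. Papaverine stands where the coating or drug stood, and gut dye is your tag.

In adult assays, papaverine food reduces the visibility of indigo carmine over time. Neither the reason nor the speed is known, so for your larvae I have only a suspicion: evening animals could appear to eat less and avoid papaverine more, merely because their blue meals are harder to see.

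Give up the switching, and use sulforhodamine B (0.5 mg/mL) for papaverine food and indigo carmine (0.25 mg/mL) for plain food throughout. Before settling on one batch, compare each dye with and without papaverine when fresh and at the hour your evening session would end. Also feed each food alone, fresh and stored, and dissect the guts. If red papaverine food and blue plain food both stay readable, pour once, including sucrose-only plates to measure dye preference at each session.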